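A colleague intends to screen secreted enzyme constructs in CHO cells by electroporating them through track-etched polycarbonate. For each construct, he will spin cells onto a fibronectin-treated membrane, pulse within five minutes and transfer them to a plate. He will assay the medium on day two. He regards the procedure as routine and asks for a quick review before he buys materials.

I would change the membrane surface. Fibronectin sounds like good insurance, but with INS-1 beta cells pulsed minutes after spinning, it performs about as poorly as bare or PVP-coated polycarbonate. Very little plasmid gets in, whereas a thin alumina layer raises delivery dramatically. The benefit hasn't been established in CHO cells, but his timing is the same, which makes alumina the right first choice.

He should buy PVP-coated membranes with 200 nm pores and roughly 0.6% porosity, then have about 12 nm of alumina applied by atomic layer deposition at 90 °C. After one minute at 200g, each membrane goes onto plasmid at 0.2 mg/ml in Milli-Q water. With electrodes 0.5 mm apart, he can begin with two 40-second trains at 28 V, 200 µs and 40 Hz.

One pilot should check immediate uptake of YOYO-1-labelled plasmid by flow cytometry against his fibronectin membrane and an unpulsed sample, followed by expression and total cell number at 48 hours. I recommend approving the plan with alumina in place of fibronectin.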